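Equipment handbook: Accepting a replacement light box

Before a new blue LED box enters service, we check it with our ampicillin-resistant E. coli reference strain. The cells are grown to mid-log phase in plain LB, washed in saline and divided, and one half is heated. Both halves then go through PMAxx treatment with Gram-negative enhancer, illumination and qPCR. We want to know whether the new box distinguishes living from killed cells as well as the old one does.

Use the enhancer as usual and judge the box with live and heat-killed controls. Those controls fall short when cells have just been exposed to ampicillin, because the enhancer can then silence even a resistant strain. Such work needs dye conditions chosen for each drug with exposed resistant and susceptible strains. Here the strain carries resistance but has encountered only plain LB and saline, so the live control represents exactly the cells being measured.

1. Adjust the suspension to roughly 10^7 CFU/mL before dividing it. Equal input makes the halves comparable, and a dilute suspension lets light through.
2. Kill one half using the laboratory's established heat treatment, and plate a sample. Survivors could otherwise make a good lamp look weak.
3. Prepare triplicate live and killed tubes for each box, with matching no-dye tubes. The latter show how much amplifiable DNA was present.
4. Add enhancer to 1× and PMAxx to 25 µM in the dye tubes. Leave them in darkness for 10 minutes so that dye enters damaged cells before activation.
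5. Illuminate for 10 minutes on ice, spreading tubes across central and edge positions. Cooling protects living cells, and the spacing reveals uneven lighting.
6. Extract all tubes identically and amplify them on one plate with a no-template control. This avoids differences between runs and reveals reagent contamination.
7. Calculate ΔCt = Ct with dye − Ct without dye. Live cells should shift little because they exclude dye, whereas killed cells should shift by many cycles.
8. Accept the new box if both shifts match the old box within normal replicate variation. If the killed shift is too small, inspect the LEDs and tube placement and repeat, since incomplete activation leaves DNA amplifiable.
9. File the values as a baseline for later maintenance. No antibiotic-exposed tubes are needed for this sign-off.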